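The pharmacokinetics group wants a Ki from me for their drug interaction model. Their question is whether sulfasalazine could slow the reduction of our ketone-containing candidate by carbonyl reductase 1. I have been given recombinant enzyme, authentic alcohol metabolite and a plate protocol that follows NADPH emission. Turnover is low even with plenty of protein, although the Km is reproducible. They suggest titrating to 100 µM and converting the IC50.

Their prediction will inherit any error in my IC50, so the readout comes first. Sulfasalazine absorbs strongly where NADPH is excited. With turnover this low, I would be subtracting two dim, nearly flat traces, and the enzyme-free one might be the steeper. A reproducible Km offers no protection against that. Nor would dose-matched NADPH calibration, because a negative rate multiplied by a positive factor stays negative.

I will quantify the metabolite instead. That means triplicate incubations a little under Km, with matched solvent controls and inhibitor-containing blanks, all ended with cold acetonitrile at one time within a verified linear range. I will add internal standard, pellet the protein and run LC-MS against the authentic alcohol, checking for one product and clean blanks. Reading the plate beforehand will show whether my suspicion holds for this untested pair.

Fitting percent activity to 100/[1 + ([I]/IC50)^h], with h as the slope, gives the IC50. If inhibition proves competitive and the enzyme does not appreciably deplete the inhibitor, Ki = IC50/(1 + [S]/Km). Because Km can depend on the readout, I will remeasure it by LC-MS and tell the modellers which value I used.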